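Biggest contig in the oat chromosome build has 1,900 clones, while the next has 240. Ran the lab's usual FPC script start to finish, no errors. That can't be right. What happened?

It is probably a pile of clones with similar fingerprints, from tandem repeats such as rDNA, or from contamination or empty vector. Alternatively, a loose cutoff, mixed wells or automatic merging chained unrelated contigs together. Neither raises an error.

Open the contig. If it is a short, very deep stack, check whether the clones cluster by plate, end-sequence a dozen to identify them, then set the offenders aside and rebuild.

If it is long, with thin junctions and many Qs, check that tolerance and gel length suit your data and drop clones with about twice the median band count. Rebuild at progressively tighter cutoffs (try 1e-60, then 1e-75, for capillary data) and run the DQer with merging off. Saving after each stage will show where it balloons. Pieces that stay Q-rich may still hide false joins, but that sign isn't always reliable, so check with markers or BAC ends before splitting them.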